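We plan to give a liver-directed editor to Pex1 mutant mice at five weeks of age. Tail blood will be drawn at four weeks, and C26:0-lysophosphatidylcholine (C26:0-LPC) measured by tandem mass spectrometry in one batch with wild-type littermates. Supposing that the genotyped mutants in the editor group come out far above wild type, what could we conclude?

You would be inferring the state of an animal's peroxisomes from one lipid. That can mislead after a repair, because pools with different sources and turnover needn't recover together. Following liver correction in these mice, C26:0-LPC can stay at untreated levels for months, for unknown reasons, while total hepatic C26:0 approaches normal.

For a marker to miss a recovery, though, there must have been a chance to recover, and your blood is drawn a week before dosing. You are using C26:0-LPC diagnostically, which it does well. Read it in the ordinary way: the mice have the biochemical defect expected of their genotype, and you can enrol them as affected.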